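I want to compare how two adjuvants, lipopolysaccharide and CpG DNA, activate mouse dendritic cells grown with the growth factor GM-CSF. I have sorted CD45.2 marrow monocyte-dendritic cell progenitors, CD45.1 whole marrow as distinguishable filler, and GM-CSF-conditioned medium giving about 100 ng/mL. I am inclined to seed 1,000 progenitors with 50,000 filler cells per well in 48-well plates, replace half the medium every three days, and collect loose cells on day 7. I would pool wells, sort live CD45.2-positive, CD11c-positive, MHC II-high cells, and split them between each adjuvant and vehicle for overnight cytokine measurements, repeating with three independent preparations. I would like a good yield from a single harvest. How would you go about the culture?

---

Your filler cells will respond to GM-CSF too, producing granulocytes, macrophages and dendritic cells that compete for medium. Still, 51,000 cells in a typical half millilitre is only about 100,000 per mL, a modest starting density for marrow. With feeds on days 3 and 6, exhaustion before day 7 seems unlikely. The filler's descendants could also make cytokines, but your CD45.2 sort removes them before either adjuvant is added.

GM-CSF itself supports macrophages as well as dendritic cells, and both can express CD11c. That would blur the comparison if you collected on CD11c alone. However, the macrophages tend to adhere and express less MHC II, so taking loose cells and gating on high MHC II enriches for the population you want. Your 100 ng/mL is generous, which leaves a margin between feeds. Anything else in the conditioned medium reaches all the cells before they are split, so it cannot create a difference in culture history between treatments.

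Handling can mature dendritic cells, and those high in MHC II are already partly mature, so baseline activation might narrow the response. They generally remain able to respond through TLR4 and TLR9, though, and your vehicle group undergoes the same harvest and sort. Splitting each preparation across treatments therefore measures what each adjuvant adds, with three preparations providing the independent replication.

For yield, the question is whether a single pulse of progenitors will have peaked and died before collection. These progenitors still have several divisions ahead of them, and GM-CSF supports the survival of their progeny, so a week is a reasonable window. As an illustration, five doublings would turn 1,000 cells into 32,000 before losses and gating. Individual wells will give modest numbers, but pooling already addresses that, and waiting longer would invite crowding without assuring more dendritic cells.

I would run the culture as you have planned it, with one harvest on day 7. I am reasonably confident it will support your comparison.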